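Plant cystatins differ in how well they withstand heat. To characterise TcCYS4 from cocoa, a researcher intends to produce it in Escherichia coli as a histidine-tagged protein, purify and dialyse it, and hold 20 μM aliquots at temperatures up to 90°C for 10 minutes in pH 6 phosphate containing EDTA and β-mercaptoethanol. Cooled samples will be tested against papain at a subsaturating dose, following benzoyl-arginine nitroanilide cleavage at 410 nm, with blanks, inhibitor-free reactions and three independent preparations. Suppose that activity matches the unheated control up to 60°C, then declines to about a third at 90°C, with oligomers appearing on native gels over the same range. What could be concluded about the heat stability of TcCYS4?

The obvious reading is that TcCYS4 tolerates moderate heating and is progressively inactivated above 60°C. Because the inhibitor dose is subsaturating, a loss of functional cystatin shows up as a loss of papain inhibition, with no excess inhibitor to hide it. The samples are assayed after cooling, so the experiment measures lasting damage, and any unfolding that reverses on cooling goes uncounted.

Could the histidine tag be responsible? It would have to obstruct papain binding or substantially change how the protein unfolds and associates. However, it is a short, flexible terminal addition, and the unheated protein inhibits papain with the tag in place. Each heated sample is compared with that same tagged protein, so a constant effect on potency cancels. EDTA also sequesters metal ions that might bridge tags into oligomers. A tag can shift a thermal transition slightly, but there is no reason here to expect it to create a pattern spanning 30°C.

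The straightforward reading therefore holds. At 20 μM and pH 6, recombinant TcCYS4 retains full inhibitory activity after 10 minutes at up to 60°C, and still retains about a third after 10 minutes at 90°C. The parallel appearance of oligomers is consistent with heat-induced self-association into less active forms, as can happen when cystatins swap domains and disrupt their binding loops. TcCYS4 is a moderately heat-stable inhibitor that is only partly inactivated even at 90°C.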